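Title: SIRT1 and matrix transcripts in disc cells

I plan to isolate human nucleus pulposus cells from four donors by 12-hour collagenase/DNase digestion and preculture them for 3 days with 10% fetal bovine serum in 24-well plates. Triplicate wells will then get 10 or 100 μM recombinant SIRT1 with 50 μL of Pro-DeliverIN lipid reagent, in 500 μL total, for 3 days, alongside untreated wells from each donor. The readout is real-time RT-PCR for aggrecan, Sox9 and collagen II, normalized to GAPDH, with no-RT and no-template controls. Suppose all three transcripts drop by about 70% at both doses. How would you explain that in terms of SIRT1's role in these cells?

Before assigning that drop to SIRT1, consider what else separates the treated wells from the untreated ones. Both doses receive 50 μL of lipid reagent in 500 μL, or 10% of the culture volume, while the controls receive none. Such reagents are normally used at a few microlitres per well in this format, so this is roughly ten or more times the usual exposure, sustained for three days. Cationic lipid at that level can damage membranes and provoke stress responses that suppress Sox9, taking its targets aggrecan and collagen II down with it. That could readily account for a 70% fall. GAPDH normalization corrects for RNA input, but not for a changed state in the surviving cells.

The dose pattern points the same way. SIRT1 changes tenfold without changing the response, while the lipid stays constant. Delivery or SIRT1 activity could be saturated at 10 μM, so the plateau isn't proof, but the lipid explains it with fewer assumptions. SIRT1 is also generally associated with supporting Sox9-driven matrix expression in cartilage cells, which makes strong repression a less obvious prediction.

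Loss of phenotype after digestion and monolayer culture could lower these transcripts too. However, the untreated wells share that history, so it would not itself create the difference.

I therefore wouldn't explain this result through SIRT1's role. The likeliest reading is stress from the delivery treatment, with any SIRT1 effect hidden inside it. Titrate the reagent down to a level that preserves viability and matrix transcripts, then include lipid-only wells and lipid carrying matched amounts of an irrelevant protein or, ideally, catalytically inactive SIRT1. Lower the protein doses too, since yours amount to roughly 1 and 10 mg/mL. Only a drop beyond those matched controls would support SIRT1 repressing matrix genes.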